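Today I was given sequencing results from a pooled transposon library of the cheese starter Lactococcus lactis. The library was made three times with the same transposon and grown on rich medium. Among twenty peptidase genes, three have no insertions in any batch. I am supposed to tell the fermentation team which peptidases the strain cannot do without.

I'll have to report those three as undetermined. A short gene, or one this transposon rarely enters, can be missed in every batch, so agreement between libraries doesn't settle much. Peptidases often substitute for one another, and when few genes are essential, technical gaps can outnumber real ones. I'll check how often similarly sized, known dispensable genes lack insertions and multiply that fraction by twenty for comparison. Then I'll try direct deletions, followed by conditional inactivation where needed. Only a verified loss that stops growth earns the word "essential".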